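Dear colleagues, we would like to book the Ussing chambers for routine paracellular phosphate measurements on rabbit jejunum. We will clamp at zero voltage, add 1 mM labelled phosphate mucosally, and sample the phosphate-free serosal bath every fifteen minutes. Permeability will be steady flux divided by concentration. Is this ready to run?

Thanks for the details. Your calculation awards the entire signal to one of its possible sources, and any second source will then enlarge the answer unnoticed. People make this mistake when they weigh out arginine-rich histone as H3, although the powder can be mostly other histones.

Your second source would be uptake through the cells, which clamping does not stop. If it is appreciable, you will report junctions that are too permeable.

We cannot give you its size in rabbit. In mouse jejunum, however, absorption outruns reverse flux at 2 mM, though not at 70 mM, so even sparse, saturated carriers cannot be dismissed. Please double the booking and run matched tissue with the 1 mM phosphate and tracer on the serosal side. Equal fluxes would support your label. If absorption is higher, calculate permeability from the reverse flux.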